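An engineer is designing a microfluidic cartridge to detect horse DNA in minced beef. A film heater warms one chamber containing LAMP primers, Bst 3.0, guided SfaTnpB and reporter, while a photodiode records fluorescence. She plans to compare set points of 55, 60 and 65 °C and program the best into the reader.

**1. The nuclease shares the heated chamber. Why does that matter?**

SfaTnpB tolerates only moderate heat. All three settings may give darkness, although it cuts at 55 °C alone.

**2. Why can cooler, weaker amplification suffice?**

Each activated enzyme cleaves many reporters, making even gel-invisible product detectable.

**3. What should she do instead?**

She should step complete cartridges from 54 down to 42 °C, comparing reporter signal with blanks, dilute primers and polymerase if they inhibit cleavage, and retest with scarce template. Around 46–48 °C is plausible, but needs confirming in her device.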